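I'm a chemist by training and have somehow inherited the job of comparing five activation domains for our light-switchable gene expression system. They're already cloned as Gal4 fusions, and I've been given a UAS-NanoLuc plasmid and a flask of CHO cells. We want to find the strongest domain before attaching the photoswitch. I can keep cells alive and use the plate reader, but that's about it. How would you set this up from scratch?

I'd transfect each fusion with the reporter at several doses and read luminescence the next day. You'll need a lipid reagent such as Lipofectamine 3000, Opti-MEM, white 96-well culture plates, a constitutive firefly luciferase plasmid to correct for DNA delivery, and the Nano-Glo Dual-Luciferase kit. Get the Gal4 DNA-binding domain alone as your baseline and Gal4-VP16 as a positive control, all as transfection-grade DNA.

Seed 10,000 to 15,000 cells per well in 100 µl, filling the edge wells with sterile buffer against evaporation. The next day, give each well 20 ng reporter, 20 ng firefly and 0.3, 1, 3, 10 or 30 ng fusion, made up to 100 ng with empty plasmid. Follow the lipid's protocol, using master mixes for triplicate wells. Practice with just the controls first, expecting VP16 to exceed baseline by well over tenfold.

After 24 hours, read firefly and then NanoLuc as the kit directs. NanoLuc can saturate the detector, so lower the gain or reporter amount if needed. Subtract untransfected background, divide NanoLuc by firefly and express that relative to Gal4 alone. Repeat on three days, ranking domains at doses where the signal is still rising. The cells' response can also saturate by 24 hours, letting weaker domains catch up. If the best ones tie, lower the dose further or try reading at about 9 hours, moving later if the signal is still near baseline.

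A falling signal at high doses is common with strong activators, which tie up the cell's transcription machinery. Take the best two forward, because the strongest may also leak most in the dark.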